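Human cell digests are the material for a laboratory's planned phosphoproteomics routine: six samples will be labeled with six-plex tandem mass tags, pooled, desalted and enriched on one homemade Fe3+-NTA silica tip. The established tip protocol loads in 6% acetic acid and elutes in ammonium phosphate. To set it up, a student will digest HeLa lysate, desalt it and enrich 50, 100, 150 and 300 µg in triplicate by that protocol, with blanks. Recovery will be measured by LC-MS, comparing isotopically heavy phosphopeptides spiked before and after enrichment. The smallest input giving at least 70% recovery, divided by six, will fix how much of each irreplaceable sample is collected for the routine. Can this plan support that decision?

I need the pilot's recovery curve to hold for the material that will eventually go on the tip, so I should check where the two could differ.

The tip, loading acid and eluent are the same. HeLa is a reasonable stand-in for human cell digests, and dividing by six is right because the tip sees the whole pool. Heavy peptides spiked before and after enrichment give a proper recovery measurement, with triplicates and blanks covering tip variation and background. The range could miss the lower limit, but passing at 50 µg would merely make my choice conservative.

That leaves the peptides themselves. The pilot enriches unlabeled digest, whereas the routine enriches peptides tagged at every N-terminus and lysine. Can I assume they behave alike? The phosphate is untouched, and the tag replaces one basic group with another, so binding should still occur. But each tag adds about 229 Da and makes the peptide more hydrophobic. In aqueous acetic acid and ammonium phosphate, that could increase losses to plastic, frit and support, and such losses matter most at the low inputs I am trying to select.

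Does desalting remove the difference? It clears salts, but leaves the tags attached and may let some spent reagent through. Unlabeled heavy standards would reveal nothing about how tagged peptides recover. I don't know the size of the effect, but a fall from 75% to 60% would reverse the decision, and I could not go back for more sample. Labeling HeLa is cheap by comparison.

So the plan as written cannot fix the collection amount. I would run the same series on HeLa digest split six ways, labeled, quenched, pooled and desalted exactly as in the routine, with both heavy spikes also tagged and still distinguishable. I would count input as peptide entering labeling and allow for digestion yield when converting to material collected. The smallest labeled pool reaching 70%, divided by six, then sets the amount per sample.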